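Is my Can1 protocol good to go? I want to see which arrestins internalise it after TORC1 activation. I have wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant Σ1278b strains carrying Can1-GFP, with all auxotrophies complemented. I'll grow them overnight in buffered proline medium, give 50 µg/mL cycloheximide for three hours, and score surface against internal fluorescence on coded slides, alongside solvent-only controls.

The usual objection to this sort of microscopy is biased scoring, and your coded slides take care of that.

I'd hold off for another reason. You're judging knockouts by whether a job still gets done, without seeing how, and cells with a fallback will pass that test despite a real defect. It's like timing mice on a balance beam, where those that can't walk it properly may crawl over just as fast.

With proline plus cycloheximide, even your triple mutant will get across: Can1 is internalised without Art1, Bul1 or Bul2. Nobody knows how, and the data are limited, but expect to see all four strains respond and to rule out adaptors that do matter.

Switch to 10 mM ammonium sulfate as the only nitrogen source, at pH 6.1. Keep arginine, lysine and histidine out, because Can1 substrates can make the response look Art1-dependent. Your cycloheximide treatment will still stimulate TORC1, and now bul1Δ bul2Δ should keep Can1 at the surface while art1Δ behaves much like wild type.

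If you have to start on proline, stimulate with ammonium in place of cycloheximide. That response also needs Bul1/2, but use ypt6Δ versions of your strains, or most of the Can1 will recycle to the surface.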